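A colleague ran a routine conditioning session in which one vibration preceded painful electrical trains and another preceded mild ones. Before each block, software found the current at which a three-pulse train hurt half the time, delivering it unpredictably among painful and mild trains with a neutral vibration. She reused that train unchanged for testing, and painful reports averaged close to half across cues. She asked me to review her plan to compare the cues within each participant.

Her plan is sound. Test stimuli tend to overshoot when participants set the current themselves, probably because a controlled, expected stimulus hurts less than one imposed among painful trials. Here the software established the threshold under the same unpredictable conditions as the test, with painful trains already present. There was no such change of context, and her overall rate confirms that the stimulus stayed ambiguous. She needs no downward correction. She should subtract each participant's proportion painful with the safe cue from that with the pain-paired cue, and report the mean difference with its confidence interval.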